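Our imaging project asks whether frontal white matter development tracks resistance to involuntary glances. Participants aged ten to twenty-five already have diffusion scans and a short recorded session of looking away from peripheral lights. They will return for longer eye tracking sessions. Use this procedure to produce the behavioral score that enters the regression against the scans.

1. Avoid overall accuracy, because its correlation with anatomy could reflect capture, lapses or waiting.
2. Require prompt movement at fixation offset, present the light 0–350 ms afterward, and retain early responses. This samples capture, strongest about 100 ms after the light.
3. Fit individual curves of accuracy against light-to-saccade time. Regress the time of recovery to 75%, which indicates how quickly control takes over.
4. Score lapses separately at each age group's plateau, since earlier errors may be reflexive.
5. Inspect curves for a dip and plateau before regressing, because findings vary between labs.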